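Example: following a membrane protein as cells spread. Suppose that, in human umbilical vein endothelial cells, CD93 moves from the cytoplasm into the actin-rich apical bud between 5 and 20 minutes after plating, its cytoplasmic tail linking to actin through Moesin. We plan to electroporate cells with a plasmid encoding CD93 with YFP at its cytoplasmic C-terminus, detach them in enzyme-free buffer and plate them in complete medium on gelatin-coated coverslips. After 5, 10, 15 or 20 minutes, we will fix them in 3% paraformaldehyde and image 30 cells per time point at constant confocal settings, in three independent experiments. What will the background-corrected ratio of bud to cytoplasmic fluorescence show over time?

Let's start with the sizes and times. A newly attached endothelial cell is roughly 15–20 µm across, and its apical bud is probably a few micrometres wide. A confocal section is about 1 µm thick or less, so we can separate bud from cytoplasm, provided we focus through to the top of the cell. Vesicles moving at roughly 0.5–1 µm per second can cover that distance well within our window, while fixation should stop transport in about a minute, comfortably less than our five-minute spacing. The YFP has matured before plating, and new synthesis adds little in 15 minutes.

Could the tag misdirect the protein? YFP is about 27 kDa, much larger than the tail of roughly 50 residues, and it could mask an interaction needing the free C-terminus. However, Moesin binds a basic stretch near the membrane, at the other end of the tail. The tag would have to largely abolish that link or vesicle delivery to erase the trend, and its position makes that unlikely.

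Could we saturate the machinery? Moesin and related proteins are abundant, roughly millions of copies per cell, so moderate expression should leave capacity available. The brightest cells may accumulate fusion protein in the endoplasmic reticulum or Golgi, inflating the denominator. That would flatten the rise in those cells without reversing it, so we should choose moderate expressers with unsaturated pixels. Staining native CD93 in untransfected cells would be a simple confirmation.

We should therefore see the bud-to-cytoplasm ratio rise from its lowest value at 5 minutes to its highest at around 15–20 minutes, possibly levelling off. The bud gains signal as the cytoplasm loses it, and both changes push the ratio upwards. This should fairly reflect CD93 redistribution, although the exact fold change can't be predicted from these facts.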